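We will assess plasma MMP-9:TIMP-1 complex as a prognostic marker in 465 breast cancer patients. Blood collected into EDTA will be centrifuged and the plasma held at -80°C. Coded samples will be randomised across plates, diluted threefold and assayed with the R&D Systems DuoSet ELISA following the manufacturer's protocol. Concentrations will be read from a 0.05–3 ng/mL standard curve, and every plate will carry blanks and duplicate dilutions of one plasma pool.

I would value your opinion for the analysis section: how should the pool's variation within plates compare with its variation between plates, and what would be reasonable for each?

Duplicate dilutions on one plate share the same standard curve, reagents, incubation times and temperature. Their disagreement mainly reflects pipetting, washing, coating and reading. Results from different plates contain those errors plus differences in standard preparation, coating batch, development and curve fitting. Calibrating each plate removes much of the shift in absorbance, but an error in preparing its standards passes into every concentration on that plate.

Plasma diluted only threefold also differs from the standard diluent, and its proteins or EDTA could alter recovery. However, the pool has the same matrix on every plate, so a constant proportional bias scales its mean and standard deviation equally and leaves the coefficient of variation (CV) unchanged. Interference would have to vary appreciably between runs to matter here, and any modest variation would add to the between-plate figure. Dilution linearity and spike recovery in individual plasmas address accuracy, which is a separate question.

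The pool's position on the curve matters more for the numerical targets. Near 0.05 ng/mL, small absorbance errors produce large CVs, but this is minor if the diluted pool lies mid-range. Single-use aliquots will likewise keep freeze-thaw drift out of the comparison.

Within-plate variation should therefore be smaller than overall between-plate variation. Rough expectations are a CV of 3–8% within plates and 8–15% between plates, with acceptance limits of 10% and 15% respectively, or up to 20% between plates for a manually coated research assay. Both can be estimated by one-way random-effects analysis of log concentrations with plate as the factor, reporting repeatability and total intermediate precision, which combines the two variance components. With roughly 6–13 plates, the estimates will be imprecise, so similar values would be no cause for concern. Randomising patients across plates means that variation of this size should only slightly weaken any prognostic association.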